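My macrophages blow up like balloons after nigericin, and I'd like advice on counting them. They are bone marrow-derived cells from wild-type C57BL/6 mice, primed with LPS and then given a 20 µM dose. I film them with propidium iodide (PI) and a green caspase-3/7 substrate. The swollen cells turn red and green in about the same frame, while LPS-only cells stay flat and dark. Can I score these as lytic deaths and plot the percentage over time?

Most people would simply count the swollen, PI-positive cells as lytic, and that is right for your experiment.

Swelling becomes misleading in macrophages that lack functional gasdermin D. Nigericin can make those cells look necrotic while their apoptotic caspases are active, probably through an osmotic effect of its own. For them, 5 mM ATP is the better trigger for judging shape, with reporter onset timed against PI entry. Experience differs among labs, so anyone using such cells should compare the two triggers directly.

Your cells are wild type. They have gasdermin D, and nigericin is a standard way to drive them into pyroptosis. The green signal fits, because pyroptotic macrophages also cleave caspase-3/7 substrates, and its arrival together with PI is what lysis predicts. You can proceed in the usual way.

1. Seed replicate wells at equal density, including LPS-only wells and one for detergent permeabilization. Add wells with an NLRP3 inhibitor if you want to show that death depends on NLRP3.
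2. Prime for three hours with 100 ng/mL LPS. Put in the substrate and 0.1 µg/mL PI two hours ahead of the trigger.
3. Capture a baseline and add 20 µM nigericin. Start imaging straight away, and repeat every few minutes for about two hours or until the counts level off.
4. Permeabilize the detergent well and count its PI-positive nuclei to get the total for an equal imaged area.
5. Apply one PI threshold throughout. For each frame, percent lysis is 100 times the PI-positive count divided by the detergent count.
6. Plot this against time alongside the LPS-only background, and spot-check that the counted cells have swollen.

Report the curve as lytic death consistent with pyroptosis. You have no reason to change triggers or to move the double-positive cells into an apoptotic category.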